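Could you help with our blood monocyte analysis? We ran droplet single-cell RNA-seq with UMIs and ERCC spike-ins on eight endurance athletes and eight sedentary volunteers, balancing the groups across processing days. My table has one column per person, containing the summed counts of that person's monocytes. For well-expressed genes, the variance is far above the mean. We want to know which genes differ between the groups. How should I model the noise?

Most people would start with a negative binomial model, variance = μ + φμ², where μ is the mean count and the dispersion φ is estimated from the data. That is the right choice for your table.

Such a fit causes trouble when it serves as a technical noise floor for individual droplets. There, endogenous UMI counts are close to Poisson given each droplet's total, while spike-ins can be much noisier and real cells add biological variation. One would then drop the spike-ins and calculate a Poisson baseline. Reports on that behaviour are mixed, so check it with a uniform RNA control if you later study cell-to-cell variability.

Your columns, however, are people. A group difference must stand out against ordinary variation between people, so that variation belongs in your null model. A Poisson test would omit it and give many false positives. Proceed as usual in edgeR:

1. Load the raw summed counts for endogenous genes, and check that each person contributed a reasonable number of cells.
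2. Build a design matrix containing processing day and group, adding age or sex if needed.
3. Remove weakly expressed genes with filterByExpr, and calculate TMM normalisation factors.
4. Inspect a multidimensional scaling plot for mislabelled or outlying samples.
5. Run estimateDisp, and inspect the dispersion trend with plotBCV.
6. Fit with glmQLFit using robust estimation, then test the group coefficient with glmQLFTest.
7. Report genes passing a 5% false discovery rate, together with their fold changes.

Finally, plot the leading genes person by person to make sure that no single volunteer drives a result. Variance well above the mean is expected in this design, and the fitted dispersion is how you allow for it.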